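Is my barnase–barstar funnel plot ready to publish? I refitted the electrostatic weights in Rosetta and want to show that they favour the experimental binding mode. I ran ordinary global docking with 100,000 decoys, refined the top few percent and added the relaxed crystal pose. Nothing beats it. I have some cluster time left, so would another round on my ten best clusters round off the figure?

Spend that time finding new competitors. Short random-start searches stay near where they begin, so a faulty function can look correct simply because its deepest funnel was never visited. Reworking ten clusters, or finding that two halves agree, leaves that possibility open.

Set up unbiased, low-resolution rigid-body replica exchange in RosettaScripts. Pilot three temperatures, from mostly bound to mostly unbound, aiming for about a quarter of swaps accepted. Penalise centre separation harmonically beyond the sum of the partners' maximum radii plus 8 Å. Launch four randomly started runs of five million steps, with swaps and snapshots every 1,000 steps and the contact reward capped at −10 in two.

Refine every snapshot from the two cooler levels with an interchain score of +10 or less. Refine the same monomers, superimposed on the crystal, 1,000 times, and plot interface energy against interface RMSD.

Claim success only if replicas keep binding and unbinding, the runs agree and the native basin is clearly deepest. Even that is provisional, because coarse scoring can bypass all-atom minima.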